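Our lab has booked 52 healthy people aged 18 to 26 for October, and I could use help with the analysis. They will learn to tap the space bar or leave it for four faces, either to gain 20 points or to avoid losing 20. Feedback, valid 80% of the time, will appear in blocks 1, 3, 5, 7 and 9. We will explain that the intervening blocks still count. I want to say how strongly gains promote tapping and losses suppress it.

Plan on two estimates. Young, healthy adults on this face task show about 40% more Pavlovian bias, the pull you describe, when feedback is off, despite slightly better overall accuracy. One average would conceal that.

For each person and block, add go-to-win and nogo-to-avoid accuracy, then subtract go-to-avoid and nogo-to-win accuracy. Average within block type and graph the four components, expecting less tapping mainly for loss faces.

Next, set block 1 aside and compare blocks 4, 6 and 8 with the mean of their respective neighbors. Do this in percent and in log odds, adding 0.5 to correct and error counts. If the gap closes with a narrow confidence interval, first try modeling early learning and combining later blocks. Otherwise retain both estimates, calling a gap on just one scale scale-dependent.

"Do we actually know why hiding the points does that?" the scientist wrote back.

No cause has been established. People might feel less control or grow wary of pressing, and having the unlearned opening trials in a feedback block might contribute. Report both values without an explanation, and use the feedback value for comparisons with tasks that always show outcomes.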